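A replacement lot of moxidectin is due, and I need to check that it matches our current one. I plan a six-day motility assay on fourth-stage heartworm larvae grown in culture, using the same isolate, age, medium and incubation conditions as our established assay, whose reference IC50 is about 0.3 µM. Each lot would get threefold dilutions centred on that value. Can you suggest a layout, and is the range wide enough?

Your range is suitable, so centre both lots on 0.3 µM. A much higher series is needed when people carry doses from cultured larvae over to host-reared ones, whose moxidectin IC50 is more than a hundred times greater. Your larvae come from culture under the conditions that define your reference value, so it remains the right guide.

Prepare each lot at 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, keeping the solvent concentration constant and including vehicle wells. Make both stocks on the same day. Distribute one batch of larvae randomly between the lots, with replicate wells and both lots on every plate, so that batch and plate differences do not masquerade as a difference in potency. Have someone score motility without knowing which lot is which.

Fit the two curves and calculate the ratio of their IC50s with a confidence interval. Choose your tolerance for that ratio beforehand, repeat on independent larval batches, and accept the new lot if the interval lies within it.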